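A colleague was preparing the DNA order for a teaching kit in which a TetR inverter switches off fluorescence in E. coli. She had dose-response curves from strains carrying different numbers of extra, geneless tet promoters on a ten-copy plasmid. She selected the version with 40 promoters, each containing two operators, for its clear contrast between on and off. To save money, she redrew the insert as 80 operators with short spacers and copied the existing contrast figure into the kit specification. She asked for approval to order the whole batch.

The order should wait, because the specification describes a different construct. The redesign preserves the operator count but probably increases sequestration. Spaced operators on their own capture TetR more effectively than the same number inside promoters, including promoters that drive no gene.

That matters because an inverter benefits only from a moderate decoy. A few hundred sites per cell can improve fold induction around threefold, while a few thousand can flatten the response, with both limits depending on TetR abundance. Her 800 bare sites should act like a larger number of promoter sites. They could leave too little TetR to turn fluorescence off, spoiling the contrast that the kit needs.

I recommend the following before she commits.

1. Make small trial preparations with 10, 20, 40 and 80 bare operators. Give them varied spacers of 10–30 bp, no sigma factor binding elements and a terminator downstream.
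2. Pair each with a promoter array having equal sites per cell, calculated as repeats × operators per repeat × plasmid copies.
3. Collect full titrations alongside the empty backbone, which can itself affect output and growth.
4. Fit each to f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), with inducer concentration I, residual output αk, amplitude k, midpoint K and steepness n. Calculate contrast as (αk + k)/αk. Do not assign K to an almost flat response.
5. Graph midpoint, residual output and contrast against site count for each architecture. Find the bare count that matches her chosen strain, then select the shortest array that meets the kit's needs.
6. Digest the plasmid after passaging to detect lost repeats, and inspect single-cell fluorescence for added noise.
7. Write the specification from that construct's own measurements.

She cannot substitute a correction factor, because none is established. The ranking rests on limited evidence, and its proposed cause, interference from transcription initiation, has not been separated from spacing effects.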